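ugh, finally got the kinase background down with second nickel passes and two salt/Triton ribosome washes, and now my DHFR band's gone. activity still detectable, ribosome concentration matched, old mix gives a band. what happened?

Most likely the cleanup cut your translation yield, leaving enough DHFR for a sensitive activity assay but too little for a band. Some loss is to be expected with cleaning this stringent. I'd suspect the ribosomes first. Salt washes can strip S1 and residual factors or damage particles, and matching A260 doesn't match activity. Next come protein losses during the second nickel pass, especially EF-Tu, then carried-over salt, Triton or imidazole and shifted magnesium.

Run all four combinations of old and new ribosomes with old and new proteins, each with a no-template control. Compare initial DHFR rates, and make sure the remaining activity really depends on template.

If the loss follows the ribosomes, pellet them through detergent-free sucrose buffer with about 10 mM magnesium, and try adding purified S1 at roughly one per ribosome, plus extra initiation factors. If it follows the proteins, compare old and new stocks on a gel, top up what's depleted and dialyse into your usual buffer. Either way, retitrate magnesium in 2 mM steps. If neither helps, go back to one wash with 0.5 M ammonium chloride, and recheck kinase background after any rescue.

Keep the clean batch, though. A mix that gives no band can still make enough kinase to drive a reaction, so test it with and without your kinase mRNA before attempting a rescue. If it responds well, you already have the better mix. Save the old one for expression checks, or use fluorescent lysine labelling or a western to reveal product that Coomassie misses.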